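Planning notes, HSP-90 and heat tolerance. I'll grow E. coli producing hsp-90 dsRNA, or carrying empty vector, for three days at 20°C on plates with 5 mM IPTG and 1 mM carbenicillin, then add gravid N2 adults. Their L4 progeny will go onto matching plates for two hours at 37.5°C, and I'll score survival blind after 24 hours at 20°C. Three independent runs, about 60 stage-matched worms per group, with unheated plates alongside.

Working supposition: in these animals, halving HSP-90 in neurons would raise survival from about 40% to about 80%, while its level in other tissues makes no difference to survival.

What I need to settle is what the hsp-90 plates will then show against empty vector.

Survival would rise to about 80% only if feeding roughly halved HSP-90 in neurons. Will it? Ingested dsRNA works well in the intestine, muscle, hypodermis and germline, but most N2 neurons respond poorly because they express little of the SID-1 channel needed to import it. Starting exposure with the mothers and inducing strongly will not reliably overcome that barrier.

The knockdown will therefore fall mainly in tissues that, on my supposition, make no difference to survival, while neuronal HSP-90 stays near normal. Whole-worm qPCR could show a convincing drop, and the worms might have obvious germline defects, without either indicating that neurons were affected.

To test the idea, I need a strain sensitised for neuronal RNAi, such as TU3401, which expresses sid-1 in neurons in a sid-1 mutant background. It will need its own empty-vector control and a check of neuronal knockdown.

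With N2 as planned, I expect about 40% survival on both hsp-90 and empty-vector plates, and that null result would not rule out a protective effect of lowering neuronal HSP-90.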